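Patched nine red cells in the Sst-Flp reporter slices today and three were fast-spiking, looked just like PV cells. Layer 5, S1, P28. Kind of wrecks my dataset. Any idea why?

Most likely this is real off-target labeling. Sst-Cre labels some fast-spiking PV cells, probably through transient developmental Sst expression, and a Flp reporter would record the same history. Three of nine is too few to establish a rate.

They could also be quasi-fast-spiking Sst cells, which occur in layer 5 of S1, or unlabeled neighbors patched by mistake. Check for red fluorescence entering the pipette.

Next time, include 0.2 to 0.3% biocytin and stain for PV and somatostatin, keeping recordings short because PV washes out. For an immediate clue, stimulate excitatory inputs at 20 Hz: they typically facilitate in Sst cells and depress in PV cells.

Keep your dataset and report those three separately. If PV contamination persists, inject a Flp-dependent AAV after weaning to bypass developmental labeling.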